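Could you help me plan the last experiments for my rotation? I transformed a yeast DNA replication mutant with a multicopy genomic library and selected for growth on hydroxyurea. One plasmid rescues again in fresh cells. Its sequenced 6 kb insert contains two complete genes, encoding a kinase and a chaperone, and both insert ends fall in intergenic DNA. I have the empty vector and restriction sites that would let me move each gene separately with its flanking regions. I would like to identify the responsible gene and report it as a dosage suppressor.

Clones like yours arise when genomic DNA is broken into fragments and ligated into a vector that cells carry in many copies. The breaks take no account of gene boundaries. When one falls inside a coding region, translation can continue into the vector, and the resulting protein may suppress because its end has changed. A C-terminally tagged subclone can mimic that effect and appear to confirm a dosage explanation.

Your insert ends between genes, so both proteins terminate at their own stop codons, as they will in your restriction subclones. You can go straight ahead with the standard plan.

1. Move each gene into the library vector with its native promoter and 3′ UTR. Confirm both constructs by digestion or sequencing.
2. Transform the mutant separately with the kinase subclone, the chaperone subclone, the original plasmid and empty vector. Include a wild-type strain carrying empty vector as a reference.
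3. Grow three independent transformants of each under plasmid selection, adjust them to equal density, and prepare fivefold serial dilutions.
4. Spot every construct on the same hydroxyurea plate, since rescue can vary with the medium. Spot a drug-free plate too, to reveal unequal loading or a growth cost from either gene.
5. Incubate at your screening temperature and photograph the plates together. A subclone that matches the original plasmid identifies your suppressor. If neither does, test whether both genes or another part of the insert are needed.
6. If the kinase is responsible and you want to know whether catalysis matters, introduce a known inactivating substitution into its subclone and the original plasmid. Loss of rescue shows a requirement for activity, provided protein levels are preserved.

Once an individual gene rescues comparably, report it as a dosage suppressor, giving the vector, medium and drug concentration. You do not need any constructs with altered termini to support that conclusion.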